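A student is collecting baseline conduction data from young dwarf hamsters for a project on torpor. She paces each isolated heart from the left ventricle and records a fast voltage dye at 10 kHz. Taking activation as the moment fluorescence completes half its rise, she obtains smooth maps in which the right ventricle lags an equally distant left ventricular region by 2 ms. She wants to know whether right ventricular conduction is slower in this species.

**What should she examine first, and why?**

She should map where minimally filtered upstrokes show a quick rise followed by a slow one. In similarly small mouse hearts, this shape often appears over the thin right wall, probably from septal light. The second phase enlarges the signal and makes its midpoint about 2 ms late, which could explain her entire lag.

**If the late sites have that shape, how should she reanalyze them?**

She should time all sites, on both sides, by the peak Savitzky–Golay derivative. The window should be the shortest that yields a stable peak, and the peak must fall within the first quick rise. She then maps midpoint time minus derivative time and recalculates the lag and velocities.

**Would a remaining lag of 1 ms establish slower conduction?**

It would not, because retiming only roughly halves the error. Those sizes come from sparse mouse evidence and may differ in hamsters. She needs to see whether the steepest downstrokes of unipolar electrograms show the lag too. Otherwise, she should give both optical results and leave the cause open.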